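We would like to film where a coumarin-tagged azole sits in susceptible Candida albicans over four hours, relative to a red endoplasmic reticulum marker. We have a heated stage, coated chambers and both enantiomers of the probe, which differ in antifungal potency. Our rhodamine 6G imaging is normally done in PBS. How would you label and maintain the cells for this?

Your label has biological activity, and you want to follow it for a long time in living cells. Such a molecule can depend on the cells' state for its accumulation, and can then change that state itself. Conditions that suit another dye may show nothing, while a long recording may end up showing the label's own effects.

For you, buffer would probably give an empty coumarin channel for at least the first two hours, and the potent enantiomer in growth medium could give a late brightening that you might read as normal trafficking. This azole doesn't share rhodamine's ability to label cells in PBS, and adding glucose makes no visible difference. It needs rich medium, probably because the cells must be growing. In that medium, the potent form's signal climbs steeply after about 150 minutes while the weaker form's levels off, probably because the potent one damages membranes.

Use the weaker enantiomer for the four-hour series. Dilute an overnight culture 1:50 into YPAD, shake for two hours at 30 °C, and add probe directly, starting at 1 µM. Since YPAD itself fluoresces, keep the culture shaking and withdraw samples at intervals, washing and mounting each in PBS, instead of filming one chamber. Run the potent form alongside, and treat its pattern with caution once the two intensity curves separate.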